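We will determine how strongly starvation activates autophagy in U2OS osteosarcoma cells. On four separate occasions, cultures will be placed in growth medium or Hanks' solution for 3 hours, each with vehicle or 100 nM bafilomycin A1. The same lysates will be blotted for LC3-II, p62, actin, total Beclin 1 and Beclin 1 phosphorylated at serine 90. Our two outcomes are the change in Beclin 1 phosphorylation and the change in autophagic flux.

The phospho-S90 bands in this experiment arise from two stimuli. Starvation raises phosphorylation, mainly through the kinases MK2 and MK3. Bafilomycin, although added to stop lysosomal degradation, also raises it at this dose and duration, even in fed cells. The probable link is reactive oxygen species generated when the vacuolar ATPase is inhibited. Using fed, drug-treated cells as the baseline could therefore understate the response to starvation.

1. For every lane, we will calculate P as background-subtracted phospho-S90 divided by total Beclin 1, using unsaturated exposures.

2. The primary signaling outcome will be P(starved, vehicle)/P(fed, vehicle), calculated within each replicate. Treated lanes will never be pooled into this estimate.

3. The drug effect will be reported as P(fed, bafilomycin)/P(fed, vehicle), because its size is not well established. We will not subtract it from the starved, treated lane, since the two effects need not add.

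4. Additional fed cultures will receive 5 mM N-acetylcysteine for 1 hour before bafilomycin or vehicle. Evidence for the oxidative mechanism is limited, and disappearance of the induced band would support it in our cells. These cultures will remain a separate control because antioxidants may affect autophagy.

5. Flux in each medium will be LC3-II/actin with bafilomycin minus LC3-II/actin with vehicle. Drug-induced phosphorylation could inflate basal flux, although this has not been shown, so we will check for agreement with p62 loss in vehicle lanes.

6. If the drug effect approaches the starvation effect, we will test shorter exposures and adopt one that accumulates LC3-II with little phosphorylation.

7. Any band of uncertain identity will be checked against the nonphosphorylatable S90A mutant. A band in fed, treated cells will not by itself be taken as evidence of exhausted medium or a faulty antibody.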